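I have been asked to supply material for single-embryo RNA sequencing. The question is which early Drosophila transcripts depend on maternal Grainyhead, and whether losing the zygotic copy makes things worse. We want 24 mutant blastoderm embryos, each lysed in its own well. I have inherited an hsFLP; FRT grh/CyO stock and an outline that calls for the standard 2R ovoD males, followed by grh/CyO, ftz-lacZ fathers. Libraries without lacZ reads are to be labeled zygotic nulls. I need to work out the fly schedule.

Sequencing changes the readout, but I still need living mothers, and this outline will not give me any. The usual 2R ovoD chromosome is lethal over grh, presumably because it carries an insertion in the gene. I can check the lethality in an unshocked side cross by looking for the expected third of non-balancer adults. Meanwhile, I will build the clones over GFP.

1. I will get a 2R ubi-GFP chromosome with my allele's FRT and cross those males to virgins from my stock.
2. I will put the larvae at 37°C for one to two hours on two consecutive days, leaving a few vials unheated.
3. I will collect non-Cy virgins and mate some to wild-type males for maternal loss alone, and others to grh heterozygotes. Neither father can carry GFP.
4. I will calibrate the microscope on GFP and non-GFP stocks and confirm that the unheated females lay essentially only fluorescent eggs.
5. Before lysis, I will hand-pick and closely stage the nonfluorescent embryos. A heterozygous germline puts GFP in every egg, so these come from mutant clones.
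6. Because nothing removes the other germlines, I will measure the dark fraction, f, and the fraction recovered at the right stage, s, in a pilot. I then need to screen 24/(f × s) embryos.
7. I will collect stage-matched controls and check key changes with an independent allele and deficiency fathers. Those fathers alone cannot exclude a linked maternal-effect mutation.

The lacZ rule is unsafe too. The ftz-lacZ reporter can go undetected without maternal Grh, possibly because Grh supports ftz expression. That mechanism is uncertain, but reads depend on expression just as stripes do. I will check whether half the clone embryos from balancer fathers are positive. If they fall short, I will validate another marker or record zygotic genotype as unknown, since up to half my supposed nulls could carry the balancer.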